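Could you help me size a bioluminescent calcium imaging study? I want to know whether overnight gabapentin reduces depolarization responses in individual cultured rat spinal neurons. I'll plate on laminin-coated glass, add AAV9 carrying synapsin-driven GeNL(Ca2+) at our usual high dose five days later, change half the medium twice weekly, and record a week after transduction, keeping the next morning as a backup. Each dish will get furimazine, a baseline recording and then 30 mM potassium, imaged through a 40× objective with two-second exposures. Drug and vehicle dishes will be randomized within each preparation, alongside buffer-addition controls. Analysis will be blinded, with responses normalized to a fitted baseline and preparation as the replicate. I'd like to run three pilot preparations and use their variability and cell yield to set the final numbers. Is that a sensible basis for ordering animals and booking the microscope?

A pilot is a sensible basis, provided its responses could actually shrink when calcium entry falls. A week of expression at your usual dose is reasonable, and dim or unhealthy cells will be obvious in the yield. Two-second exposures should capture a sustained potassium response. Your fitted baseline and buffer additions address furimazine decay and mixing, while randomizing within preparations removes much of the variation between cultures.

What the pilot would not reveal is whether 30 mM potassium drives the indicator near its ceiling. GeNL(Ca2+) variants are half-saturated at submicromolar calcium, and sustained depolarization can take a neuronal soma into the micromolar range. Gabapentin could then reduce calcium appreciably while barely changing the light. Worse, the responses would look large and consistent, encouraging you to book a small study that cannot see the effect. I cannot tell whether your neurons will reach that range, but it is plausible enough to check before committing animals.

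Three preparations should give a useful idea of cell yield and microscope time, but only a rough variance. The true standard deviation could easily be twice your estimate, and imaging more cells will not compensate for variation in the drug effect between preparations.

Go ahead, using spare vehicle dishes from the first preparation to compare 15, 20 and 30 mM potassium, ending each recording with ionomycin in high calcium to find the ceiling. Keep 30 mM if its response stays clearly below that ceiling, say under 70 percent of the available rise, and otherwise run the pilot at the highest concentration that does. Then size the study from the smallest reduction you care about and the spread of drug-minus-vehicle differences across preparations. Order animals and book the microscope through the sixth preparation at first, and fix the remainder after recalculating that spread, without testing the drug effect.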